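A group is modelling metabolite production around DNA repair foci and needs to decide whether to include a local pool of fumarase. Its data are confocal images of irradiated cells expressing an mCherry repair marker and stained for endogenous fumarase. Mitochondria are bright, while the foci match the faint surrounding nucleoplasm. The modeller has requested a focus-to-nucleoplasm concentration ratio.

Antibody signal depends on both the amount of protein and how efficiently it is detected in that location. After background subtraction, write A = d × C, where C is concentration and d is detection efficiency. Dividing focus by nucleoplasm gives:

E(antibody) = D × R

Here R is the desired concentration ratio, and D is d(focus)/d(nucleoplasm). A flat image could mean no accumulation, or accumulation offset by poor detection.

Mitochondrial brightness does not supply D. Neither does anti-mCherry staining, which tests penetration but cannot reveal masking of fumarase epitopes.

GFP fluorescence needs no antibody, so for a fluorescent fusion E(GFP) approximates R. Where the fusion dominates the antibody signal:

D ≈ E(antibody)/E(GFP)

The experiment follows from this relation.

1. Make GFP-fumarase that retains the epitopes and reaches the nucleus, deleting the mitochondrial targeting sequence that would divert it.
2. Express it alone and with the repair marker, and irradiate it alongside the experimental cells.
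3. Apply the same fumarase antibody and protocol throughout, with a far-red secondary.
4. Verify staining of diffuse fusion, which establishes that the construct is recognised. Include low expressers, and choose separate exposures for endogenous protein.
5. Outline repair foci by GFP and calculate both background-subtracted ratios.

If GFP is enriched and the antibody agrees, D is near one, and the original images support no detectable enrichment. If GFP is enriched but the antibody stays flat, the assay is blind and the modeller should leave R undetermined. Try different fixation, permeabilisation or antibodies and repeat, or tag the endogenous gene, although no remedy is assured. If the fusion never enters foci, D remains unknown.

Treat D as a diagnostic rather than a correction factor, because an overexpressed, shortened protein establishes neither native recruitment nor binding. The evidence for such blindness is narrow and qualitative, so check your own antibody this way.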